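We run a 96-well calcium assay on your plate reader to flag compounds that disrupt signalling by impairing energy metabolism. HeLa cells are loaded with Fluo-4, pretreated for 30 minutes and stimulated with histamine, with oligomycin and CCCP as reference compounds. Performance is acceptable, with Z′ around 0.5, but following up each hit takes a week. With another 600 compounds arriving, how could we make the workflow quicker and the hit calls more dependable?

Add a same-day triage step so that only convincing hits get the week of follow-up. Screen in duplicate at 10 µM, about 16 plates, with vehicle and both references on each. Read baseline before adding histamine to flag fluorescent compounds and raised resting calcium, then finish with ionomycin to expose quenching or poor loading.

Retest compounds falling three robust standard deviations below vehicle in both replicates at four concentrations. Alongside, measure luminescent ATP after 30 minutes in 10 mM glucose versus 10 mM galactose, plus membrane integrity. HeLa cells are highly glycolytic, so ATP loss only in galactose points to mitochondria.

ATP loss in glucose with intact membranes suggests impaired glycolysis or luciferase interference. If ATP holds in both, try another agonist, such as UTP, to catch H1 antagonists.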